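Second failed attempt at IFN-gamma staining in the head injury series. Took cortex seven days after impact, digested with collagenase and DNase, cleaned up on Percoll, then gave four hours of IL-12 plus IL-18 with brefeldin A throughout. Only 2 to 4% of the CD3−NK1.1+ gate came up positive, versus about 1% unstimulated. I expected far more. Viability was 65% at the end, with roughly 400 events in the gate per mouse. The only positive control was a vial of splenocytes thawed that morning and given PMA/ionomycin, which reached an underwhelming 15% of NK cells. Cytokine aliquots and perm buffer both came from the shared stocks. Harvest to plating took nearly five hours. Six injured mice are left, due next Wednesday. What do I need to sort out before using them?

Get the assay working on fresh spleen before Wednesday. My best bet is poor cell condition, since both a five-hour preparation and thawing without rest blunt NK responses. However, your weak control leaves the staining reagents in doubt, and PMA doesn't test the cytokines. Injury may also really suppress NK cells, but you can't conclude that yet.

Plate fresh naive splenocytes at a million per well in complete RPMI. Compare medium alone, PMA (50 ng/mL) plus ionomycin (500 ng/mL), and old versus new IL-12 (10 ng/mL) plus IL-18 (50 ng/mL), checking both are mouse proteins. Run five hours, adding brefeldin either immediately or after one hour, and stain with shared versus new perm buffer. Put some spleen through the full brain protocol too. PMA should turn roughly half or more of fresh NK cells positive.

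If only the processed spleen fails, handling is responsible. Aim to plate within two hours by recruiting a helper, digesting for 20 to 30 minutes and using a single 30% Percoll spin, washed out well. If fresh cells fail with PMA, suspect the perm buffer, then the IFN-gamma antibody and brefeldin, and keep saponin in both the antibody mix and washes. If PMA works but the old cytokines don't, replace them. Delay brefeldin if it helps, though timing alone is unlikely to explain this.

Check the brain gate too. Microglia and macrophages may express NK1.1 in inflamed nervous tissue, which would dilute your percentage. That's uncertain after head injury, so backgate your existing files on CD45 and scatter, looking for CD45-intermediate or high-scatter cells. On Wednesday, gate CD45-high F4/80−CD3−NK1.1+NKp46+ cells, keeping the CD11b+ ones because mature NK cells express it.

You also need more events, because 2 to 4% of 400 is just 8 to 16 cells against four background cells. Pool the injured cortices in pairs, accepting three replicates, and run only unstimulated and cytokine wells with a fixable viability dye. Include fresh and processed spleen from those mice and a naive one. Weak brain responses in that stricter gate beside healthy processed spleen would support local suppression, while weak spleens only in injured mice would suggest a systemic effect.

If the rehearsal fails, use the mice for NK counts and CD69 staining with the same gate, and freeze some cortex for Ifng qPCR, which preserves your day-seven time point.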